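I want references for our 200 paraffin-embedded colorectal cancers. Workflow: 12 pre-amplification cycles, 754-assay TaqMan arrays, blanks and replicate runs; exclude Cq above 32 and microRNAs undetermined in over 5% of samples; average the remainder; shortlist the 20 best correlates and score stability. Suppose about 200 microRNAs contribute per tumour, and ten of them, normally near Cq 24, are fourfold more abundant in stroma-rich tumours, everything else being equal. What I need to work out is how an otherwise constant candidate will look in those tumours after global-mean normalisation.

Global-mean normalisation subtracts each tumour's average Cq from every assay's Cq in that tumour. A change in a few microRNAs therefore reaches all the others, diluted by the number being averaged. Fourfold greater abundance means two cycles earlier, assuming near-perfect amplification efficiency, so the ten stromal microRNAs move from about Cq 24 to about Cq 22.

Could discarding weak and inconsistently detected signals distort this? It would matter if stromal content pushed assays across the cutoff, so that different sets were averaged in the two kinds of tumour. Here the ten sit eight to ten cycles clear of Cq 32, and everything else is unchanged. The same microRNAs contribute in both groups, so any offset from filtering is shared and cancels in the comparison.

The global mean in stroma-rich tumours falls by 10 × 2 / 200 = 0.1 cycle. The constant candidate keeps its raw Cq, so its ΔCq, taken as candidate minus global mean, rises by 0.1 cycle. Its relative expression becomes 2^−0.1, or about 0.93.

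The candidate will therefore look about 7% lower in stroma-rich tumours. That shift is comparable to or smaller than ordinary replicate scatter on pre-amplified arrays, and it applies equally to every constant candidate. It should still score as stable, and I can go ahead with the shortlist and stability scoring as planned.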